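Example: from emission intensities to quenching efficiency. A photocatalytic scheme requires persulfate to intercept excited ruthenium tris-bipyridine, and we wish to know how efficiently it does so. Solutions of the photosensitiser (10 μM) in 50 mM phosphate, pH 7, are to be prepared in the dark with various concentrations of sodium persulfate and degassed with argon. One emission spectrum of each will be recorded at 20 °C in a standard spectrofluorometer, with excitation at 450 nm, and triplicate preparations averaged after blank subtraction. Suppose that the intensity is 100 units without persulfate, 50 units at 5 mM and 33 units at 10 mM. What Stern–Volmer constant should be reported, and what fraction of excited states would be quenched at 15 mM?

Persulfate quenches irreversibly, oxidising the ruthenium complex to non-emissive Ru(III), so the measuring beam could consume the sensitiser and exaggerate quenching. The size of this effect depends on light dose. A 3 mL sample contains 30 nmol of complex and absorbs roughly a quarter of the light at 450 nm. Assuming narrow slits delivering a few tens of microwatts, a 30 s scan would oxidise roughly 1 nmol, or a few per cent. Prolonged or intense illumination would matter, but dark preparation followed by one brief scan should leave the intensities close to their initial values.

We can therefore apply the Stern–Volmer equation, I₀/I = 1 + Ksv[Q]. The ratios are 2.0 at 5 mM and 3.0 at 10 mM, and both give Ksv ≈ 0.20 mM⁻¹, or 200 M⁻¹, in this buffer at 20 °C.

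At 15 mM, a short extrapolation gives I₀/I = 1 + 200 × 0.015 = 4, corresponding to an intensity of 25 units. The fraction quenched is 1 − I/I₀, so persulfate intercepts about 75% of the excited states.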